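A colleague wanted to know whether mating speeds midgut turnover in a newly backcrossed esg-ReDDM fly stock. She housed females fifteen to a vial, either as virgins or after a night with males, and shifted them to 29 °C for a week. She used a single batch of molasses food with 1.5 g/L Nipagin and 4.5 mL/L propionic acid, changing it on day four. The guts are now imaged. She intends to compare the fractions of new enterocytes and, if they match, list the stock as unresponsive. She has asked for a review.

A quick verdict of "unresponsive" could condemn a stock that responds perfectly well. Matching fractions can arise because renewal has gone up in the virgins. Their vials sometimes develop microbial slime on this recipe, probably because they lack the larvae that churn the food of mated females. Microbial stress can multiply gut mitoses severalfold, enough to erase or invert the mating difference. Sharing a food batch does not prevent this.

She should first examine the virgin images alone. The epithelium normally takes around a month to replace, so widespread new enterocytes after seven days would suggest stress. She should also inspect any remaining vials. Without records of the food surface, I would accept a null result only after the following work.

1. She should hold virgins exactly as before, fifteen per vial at 29 °C, and check daily for a glossy or mucous coating.
2. If it forms, she should double Nipagin to about 3 g/L in both groups and match the solvent. She must verify clean food, normal survival and normal laying, because this dose rests on practical experience alone and can itself change the microbiota.
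3. She should give both groups new vials every day or two, shortening the gap if the coating persists.
4. She should note each surface at every change, exclude coated vials under a rule written in advance, and give the exclusions for each group.
5. She should repeat the tracing, add phospho-histone H3 counts at set times after mating, and estimate the mated/virgin ratio from vial means.
6. She should run both groups under her original conditions alongside, keeping coated vials for this diagnostic comparison only.

If cleaner conditions lower the virgin values and uncover a difference, housing probably caused the null. If both groups stay low, she should verify mating and sampling time and include a responsive stock. The label "unresponsive" requires quiet virgin guts and a confidence interval that excludes a meaningful effect.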